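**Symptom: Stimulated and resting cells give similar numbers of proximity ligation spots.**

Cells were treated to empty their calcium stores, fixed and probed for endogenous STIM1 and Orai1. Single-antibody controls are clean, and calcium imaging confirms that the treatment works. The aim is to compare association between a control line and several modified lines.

**Likely cause:** This stimulus packs the proteins into clusters. Spots can then enlarge without multiplying, so an unchanged count does not establish unchanged association. Some laboratories do see counts rise, and the reason for the difference is untested. Find out how your system behaves.

**Remedy:**

1. Process compared samples together with identical amplification times, because amplification affects spot size.
2. Collect unsaturated confocal images with several pixels across the smallest spot. Keep plane selection or projection consistent, noting that projections can merge spots from different depths.
3. Outline cells without using the ligation signal, and subtract background.
4. Set one threshold per experiment from the single-antibody controls, making sure that resting spots survive. Automatic thresholds for each image would distort area.
5. Run Analyze Particles in Fiji within each cell, with a minimum size that excludes noise. Use no watershed, circularity filter or tight maximum size, since these split or reject large spots.
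6. Export count, total area and integrated intensity. Calculate mean spot area in µm² as total positive area divided by count, leaving it undefined for cells without spots.
7. Make the key decision using the control line alone. Compare count, area and intensity in stimulated and unstimulated cells, and adopt the measure that separates them most reproducibly as your primary readout. Keep count if it captures the response.
8. Determine the response to stimulation within each line, then compare those responses between lines across independent experiments.

**Verification:** Confirm that area and intensity agree and that modest threshold changes leave the conclusion intact. Check against function too, for example by asking whether the response is lost and restored along with store-operated calcium entry.

**Limits:** These settings are sensible defaults and have not been validated. The evidence for area is thin, so estimate the effect size from a pilot. Area is a relative index of proximity and does not give a number of complexes.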